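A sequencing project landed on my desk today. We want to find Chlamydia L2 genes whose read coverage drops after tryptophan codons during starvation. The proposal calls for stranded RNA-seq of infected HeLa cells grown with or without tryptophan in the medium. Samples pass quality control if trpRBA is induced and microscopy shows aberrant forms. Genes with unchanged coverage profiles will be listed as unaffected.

That unaffected list worries me. Cultures can pass both checks after medium withdrawal and still lack the ytgCR polarity that harsher starvation produces. Deeper sequencing cannot recover an effect that the treatment never caused.

I will add 120 µM indolmycin in tryptophan-free medium, initially from 8 to 28 hours after infection, and retain replete and tryptophan-free vehicle controls. Titrated interferon-gamma will provide confirmation. Before paying for libraries, I will require RT-qPCR to show ytgD:ytgA falling below its replete baseline.

For each gene, I will divide mean coverage after the codons by mean coverage before them, then divide by the same ratio in replete samples. Similarly spaced windows in tryptophan-free groEL_1 will help expose general coverage bias. I will inspect ytgCR too, because an operon-wide drop does not ensure one within a gene, and because the thin evidence for this treatment difference deserves checking.

Profiles that stay flat after withdrawal alone get the label "no polarity detected under medium-only limitation." Any drops could reflect either termination or decay.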